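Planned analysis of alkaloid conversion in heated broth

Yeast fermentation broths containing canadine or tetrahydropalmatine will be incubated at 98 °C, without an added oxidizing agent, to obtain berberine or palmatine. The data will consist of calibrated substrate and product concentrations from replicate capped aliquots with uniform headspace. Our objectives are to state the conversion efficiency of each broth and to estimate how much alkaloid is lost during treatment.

Neither efficiency nor loss will be finalized while product is still accumulating. Substrate is consumed well ahead of product formation, so an early mass balance can mistake recoverable material for degradation and understate attainable product about fourfold.

We will plot product at 0, 4, 12, 24, 36 and 48 hours. The endpoint is reached when successive late samples show no rise exceeding replicate error. Any broth still gaining product will be heated further, or its yield will be reported as a lower bound.

With S and P denoting molar substrate and product, and S0 and P0 their unheated values, efficiency will be (P − P0)/S0. Omitting P0 would count preexisting product as conversion. The deficit, S0 − S − (P − P0), will be called loss only at the endpoint.

No common yield will be assumed, as broths may range from around a third to 80%. Slowly reacting intermediates are the likely but unconfirmed reason for the lag. We will examine this by checking whether product gained in late intervals exceeds substrate consumed in them.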